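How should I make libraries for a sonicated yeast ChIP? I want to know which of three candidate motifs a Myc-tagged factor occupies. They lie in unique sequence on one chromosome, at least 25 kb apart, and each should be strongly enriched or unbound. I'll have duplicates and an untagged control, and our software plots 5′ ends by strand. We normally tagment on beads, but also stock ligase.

Best answer: Ambiguous mapping would be many people's first worry, but your candidates are in unique sequence.

Assigning motifs from read ends does invite caution. Ends mark a bound protein well when they flank it, and recutting can produce ends that don't. On-bead Tn5 scatters both strands to both sides, probably because cleaved pieces remain joined during washing, so it locates sites less precisely than ligation.

That may well happen in your libraries. To change your answer, though, it would have to carry signal from one candidate to another. The spread covers hundreds of bases, and your candidates are 25,000 apart, so even a blurred peak can belong to only one.

Use your normal on-bead tagmentation. Count reads from both strands in a 2 kb window around each motif, compare with the untagged control, and report the candidates enriched in both duplicates.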